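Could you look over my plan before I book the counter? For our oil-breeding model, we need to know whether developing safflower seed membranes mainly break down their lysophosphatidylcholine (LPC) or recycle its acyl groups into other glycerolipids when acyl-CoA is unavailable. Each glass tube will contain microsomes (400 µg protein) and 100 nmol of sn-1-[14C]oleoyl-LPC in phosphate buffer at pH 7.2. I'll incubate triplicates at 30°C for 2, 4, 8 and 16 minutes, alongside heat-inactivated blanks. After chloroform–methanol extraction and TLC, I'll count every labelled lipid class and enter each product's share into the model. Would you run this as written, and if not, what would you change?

The label is suitably placed for this comparison. Hydrolysis releases radioactive fatty acid, whereas transfer puts the label into phosphatidylcholine or another glycerolipid, and TLC separates these readily. Transfer between two LPC molecules gives doubly labelled phosphatidylcholine, but counts still measure acyl groups correctly, and those are what the model needs.

Residual acyl-CoA is a minor worry, since a small endogenous pool cannot be regenerated without ATP and CoA. The heated blanks cover chemical breakdown and substrate impurities, while four time points should expose depletion or secondary turnover. Some LPC may remain in the aqueous phase, but that barely affects the ratio between the well-extracted products.

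The substrate load is harder to defend. Microsomes containing 400 µg of protein plausibly carry a few hundred nanomoles of phospholipid, so 100 nmol of LPC could make up a fifth or more of the membrane lipid. LPC is normally a minor component and is a detergent. Because it partitions into membranes, a modestly larger volume would not remove the problem. This load could inhibit a membrane transferase while feeding a lipase, or favour transfer by supplying abundant LPC as both donor and acceptor. The direction is uncertain, but either would distort precisely the ratio being sought, and tight triplicates with linear kinetics would not reveal it.

Lowering the load is practical. At a typical 50 mCi/mmol, 5 nmol provides about 550,000 dpm, so even a product containing one percent of the label is easily counted. The smaller pool may be consumed sooner, making the early samples the informative ones.

I would not run it as written. Cut the LPC to about 5 nmol per tube, using undiluted high-specific-activity label, and take the model's product shares from the earliest time points. Keep everything else. Distortion at 100 nmol is an unproven risk, but I am fairly confident that the lower load will better represent the seed membrane.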